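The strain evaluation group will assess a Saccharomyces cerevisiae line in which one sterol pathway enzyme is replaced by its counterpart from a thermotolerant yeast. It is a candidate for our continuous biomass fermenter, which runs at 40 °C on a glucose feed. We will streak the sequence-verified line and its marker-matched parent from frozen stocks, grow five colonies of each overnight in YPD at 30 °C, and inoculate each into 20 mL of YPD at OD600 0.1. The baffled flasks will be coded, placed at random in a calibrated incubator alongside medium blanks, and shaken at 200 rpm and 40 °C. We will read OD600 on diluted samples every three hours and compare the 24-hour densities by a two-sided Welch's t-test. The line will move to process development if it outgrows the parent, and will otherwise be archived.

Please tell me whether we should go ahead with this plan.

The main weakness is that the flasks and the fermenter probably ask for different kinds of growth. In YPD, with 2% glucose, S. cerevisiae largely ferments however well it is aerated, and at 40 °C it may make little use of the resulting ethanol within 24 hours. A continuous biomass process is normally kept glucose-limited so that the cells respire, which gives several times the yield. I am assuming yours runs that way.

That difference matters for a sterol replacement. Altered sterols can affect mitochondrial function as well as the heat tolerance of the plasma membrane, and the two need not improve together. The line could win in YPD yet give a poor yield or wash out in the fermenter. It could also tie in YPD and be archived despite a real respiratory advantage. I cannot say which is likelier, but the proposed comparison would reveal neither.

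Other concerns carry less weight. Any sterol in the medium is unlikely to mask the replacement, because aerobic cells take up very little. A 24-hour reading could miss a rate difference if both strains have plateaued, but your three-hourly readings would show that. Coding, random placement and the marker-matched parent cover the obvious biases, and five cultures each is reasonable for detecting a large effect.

The flasks differ from the fermenter in duration as well. How many generations will these cells have spent hot when you judge them? They get only about six, and leaving a spent flask longer adds few, while production cells stay at 40 °C indefinitely. That raises a doubt without showing how long the transition lasts. It took an experiment to find that an improved yeast can match its parent for the first couple of days in the heat and only then pull ahead. Reliance on lipids and enzymes made at 30 °C might explain this, but the evidence is limited and your line's delay could differ.

I would therefore not archive anything after one batch. Transfer all five lineages per strain daily to OD600 0.1 at 40 °C for about seven passages, until densities settle, and compare lineage means over the final three. To cover respiration, inoculate ethanol and glycerol medium at 40 °C from the last passage. Advance the line if it shows a sustained advantage without a respiratory deficit.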